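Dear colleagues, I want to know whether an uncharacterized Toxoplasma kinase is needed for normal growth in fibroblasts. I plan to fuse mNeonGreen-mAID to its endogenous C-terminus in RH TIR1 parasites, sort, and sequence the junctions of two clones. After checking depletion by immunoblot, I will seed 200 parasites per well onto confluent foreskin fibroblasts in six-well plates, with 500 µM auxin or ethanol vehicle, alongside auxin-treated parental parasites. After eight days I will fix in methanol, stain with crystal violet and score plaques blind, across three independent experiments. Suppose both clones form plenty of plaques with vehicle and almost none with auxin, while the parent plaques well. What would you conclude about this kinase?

Auxin-induced degradation needs TIR1 in the parasite and a tag accessible to the cytosolic or nuclear degradation machinery. An uncharacterized Toxoplasma kinase could instead reside inside a secretory organelle or the vacuole, where it might escape. That would chiefly make a negative result misleading. You are checking depletion by immunoblot, and a strong auxin-dependent phenotype itself suggests that the tag is accessible.

Toxicity is the next possibility, since 500 µM auxin is present for eight days and plaques depend on healthy fibroblasts. However, this is a customary concentration for the system, and the parent plaques well under the same treatment, which argues against meaningful harm to either host or parasite. The bulky C-terminal tag could impair the kinase, but plentiful vehicle plaques show that the tagged lines retain enough function to grow. An unrelated mutation is also an unlikely explanation, because it would have to confer auxin sensitivity on both junction-verified clones. Degradation of a tightly bound partner along with the kinase is conceivable, but nothing here points to it.

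What limits the interpretation is the readout. A plaque requires repeated invasion, replication, egress and movement to neighboring cells, so failure at any step could give this result. Very slowly growing parasites may also survive without clearing a visible area. Removing the whole protein does not distinguish its catalytic activity from a structural role. None of this weakens the answer to your question about normal growth.

I would go ahead as planned. Given confirmed depletion and the outcome you describe, I would conclude with high confidence that this kinase is needed for normal lytic growth of RH tachyzoites in fibroblasts. The risk of an artifact looks low, while the affected step and whether depletion actually kills the parasites remain open.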